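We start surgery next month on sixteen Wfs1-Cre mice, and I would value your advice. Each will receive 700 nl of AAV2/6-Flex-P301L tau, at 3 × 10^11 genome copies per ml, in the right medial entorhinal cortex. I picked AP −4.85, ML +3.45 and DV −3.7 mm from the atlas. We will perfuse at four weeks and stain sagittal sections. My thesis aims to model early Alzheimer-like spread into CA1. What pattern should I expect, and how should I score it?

Raise your target to DV −3.3 mm and keep the other coordinates. There you can expect tau in CA1 stratum lacunosum, CA1 pyramidal cells and the subiculum, with little in the dentate gyrus. Your planned −3.7 would favor the dentate and weaken CA1 labeling, because the driver alone does not determine the destination.

Before committing the cohort, inject a Cre-dependent reporter at each depth, co-stain for Wfs1 and reelin, and confirm that your dorsal site sends axons to stratum lacunosum. These coordinates rest on limited evidence and need checking in your hands.

For the tau mice, record each injection's center and ventral limit before viewing the hippocampus, and analyze any ventral placements separately. Score sections from about 0.9 to 3.2 mm lateral, counting somata at least twice as bright as negative neurons in the same image. Divide by subfield area and subtract dentate from CA1 density. Dorsal placements should score above zero.

To support transfer, confirm that tau is largely entorhinal at one week, and check CA1 for stray transgene RNA by in situ hybridization.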